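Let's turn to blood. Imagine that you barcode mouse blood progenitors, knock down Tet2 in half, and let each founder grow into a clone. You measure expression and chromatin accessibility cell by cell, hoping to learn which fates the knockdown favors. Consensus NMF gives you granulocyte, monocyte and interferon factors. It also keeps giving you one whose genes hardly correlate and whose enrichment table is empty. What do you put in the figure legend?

You may want to write "residual," or perhaps "novel progenitor." But picture shoppers each buying a few different items from one long list. They all match the list, yet their baskets look nothing alike. NMF can group cells that way, so we have to compare baskets.

Fit control and knockdown together, and make usages add to one in every cell. Does your factor rise with knockdown? Does another cover baseline identity?

Now take each factor's top 20 genes and the top 5% of cells that use it at all. Draw up to 100 cells, 200 times, and get median pairwise Pearson correlations, cell against cell and gene against gene. Interferon is your coherent yardstick. Redo the gene correlations in equally sampled usage bins. With variability, even the highest bin stays incoherent.

Then ask how scattered each clone is. Given at least 20 cells, take their median distance from the clone's centroid in 30 principal components. Correlate that with median usage, using Spearman.

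Here is the part to remember: you must compare those numbers with chance. Take 1,500 variable genes plus your factor's top 50, scramble each separately across cells, and refit at the same rank. Do that 30 times. Give every null factor a cell similarity and a correlation with the real scatter. Your P is one plus the number of null values at least as extreme, divided by one plus the number of null factors. Variability means unusually low similarity and unusually high correlation.

Get a second opinion from chromatin. Correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks, and see whether yours stands out positively. Match depth, and repeat within knockdowns. In another culture, look for this behavior even with different genes.

If it all agrees, write "signature-poor axis of transcriptional variability." If it follows quality, write "technical," and otherwise "unresolved." The evidence comes from one regulator in pancreatic cancer lines, so in blood you must earn the label.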